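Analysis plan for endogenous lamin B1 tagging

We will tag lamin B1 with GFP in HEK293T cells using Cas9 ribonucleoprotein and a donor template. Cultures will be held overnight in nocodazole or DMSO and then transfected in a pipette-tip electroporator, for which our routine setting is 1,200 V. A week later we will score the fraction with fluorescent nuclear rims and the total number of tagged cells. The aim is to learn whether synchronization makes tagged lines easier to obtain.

A pilot will fix the voltage before editing is compared. Simply carrying over the routine setting could hide an editing benefit behind cell loss. The concern comes from a mouse embryonic fibroblast line in which a large plasmid delivered at 300 V in a 4 mm cuvette kills most nocodazole-pretreated cells, although 250 V spares most. Laboratories do not all find this, and it is not established for HEK293T cells, ribonucleoprotein or tip devices.

We will pool floating and attached cells from one arrested culture. Equal numbers of live cells will receive the same editing mixture, including a fluorescent delivery marker, followed by no pulse, 1,200 V or 1,000 V, which is about 83% of routine. Pulse length and number will stay fixed.

The pilot endpoint will be the absolute number of live, marker-positive cells the next day. Survival will be calculated as live cells in each pulsed sample divided by live cells in the unpulsed sample.

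Both arms of the main experiment will use 1,000 V if it gives the higher endpoint, and 1,200 V if it does not.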